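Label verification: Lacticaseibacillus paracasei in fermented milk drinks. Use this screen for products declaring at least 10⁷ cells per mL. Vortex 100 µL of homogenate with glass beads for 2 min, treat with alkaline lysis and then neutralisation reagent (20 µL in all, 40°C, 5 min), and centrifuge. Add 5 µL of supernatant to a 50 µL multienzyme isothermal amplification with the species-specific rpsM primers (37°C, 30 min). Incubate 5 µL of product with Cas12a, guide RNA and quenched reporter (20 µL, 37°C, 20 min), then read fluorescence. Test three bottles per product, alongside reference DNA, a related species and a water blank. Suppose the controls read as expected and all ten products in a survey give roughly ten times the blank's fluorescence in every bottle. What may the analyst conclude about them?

Fluorescence requires both amplification by the rpsM primers and recognition of the product by the Cas12a guide. The reference DNA shows that the reaction worked, the negative related species supports specificity, and the water blank argues against reagent contamination.

Milk contains fluorescent material such as riboflavin, which a water blank does not account for. However, the cleared extract is diluted tenfold in the amplification and another fourfold in the detection reaction, so it is very unlikely to produce a tenfold signal in every product. Any inhibition from the crude lysate would weaken the signal and cannot explain these positives.

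This is an endpoint DNA test, so it establishes species presence without counting cells or distinguishing live from dead ones. The 10⁷ cells per mL figure defines which products suit the screen and is not itself verified.

With all three bottles agreeing in each case, the analyst may report L. paracasei DNA detected in all ten products, supporting the species declaration on each label.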